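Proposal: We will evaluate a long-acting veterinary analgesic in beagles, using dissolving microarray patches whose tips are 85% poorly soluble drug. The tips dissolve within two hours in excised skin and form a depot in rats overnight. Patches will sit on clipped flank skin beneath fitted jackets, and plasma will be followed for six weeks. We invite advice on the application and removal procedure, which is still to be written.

Review: Dogs chew dressings, but the jackets should deal with that. My concern is that all your knowledge of timing comes from potentially fast systems. Limits drawn from quick cases make slower ones look incapable. Bacteriologists meet this when Campylobacter isolates that produce hydrogen sulfide slowly are called non-producers on day three, although they test positive by day five.

If dog skin is your slow case, overnight wear would pull the tips out undissolved, and you would blame the formulation. I can only suspect this in beagles. In living minipigs, though, such tips can take days to dissolve, and one day's wear can deliver under 1%.

Please determine wear time in live dogs first. Pilot the final patch and jacket for 24, 48 and 72 hours. Examine the removed tips, assay patches, dressings and skin wipes, and sample plasma before and after removal. Adopt the shortest tolerated period that gives vanished tips, a plateau in residual drug and continuing exposure.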